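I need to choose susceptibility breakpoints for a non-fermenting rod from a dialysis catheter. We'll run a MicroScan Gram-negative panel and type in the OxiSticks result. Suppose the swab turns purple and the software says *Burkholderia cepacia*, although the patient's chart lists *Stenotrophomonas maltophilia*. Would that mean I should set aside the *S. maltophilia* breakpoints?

Not yet. Your oxidase answer goes into the biotype code, and a positive is enough to make MicroScan call *S. maltophilia* another non-fermenter. Some isolates are positive by OxiSticks yet negative when retested by Bactident.

Look up the same wells with oxidase negative. If the species changes, run both products side by side on a single fresh culture. With two negatives, take the name from the oxidase-negative biotype. With any other pair, confirm the species independently, for example by MALDI-TOF. Then choose the breakpoints for the name you have established.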